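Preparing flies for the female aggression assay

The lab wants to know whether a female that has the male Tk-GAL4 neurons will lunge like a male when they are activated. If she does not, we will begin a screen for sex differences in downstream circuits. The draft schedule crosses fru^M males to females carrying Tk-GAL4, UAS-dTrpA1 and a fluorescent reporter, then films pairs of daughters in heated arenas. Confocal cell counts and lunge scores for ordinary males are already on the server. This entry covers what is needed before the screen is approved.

First make sure the females have the whole cluster. The drafted cross produces fru^M/+ daughters, which specify it incompletely, so weak lunging could simply reflect missing cells. Females with fru^M over the fru^4-40 deficiency match males in cell number and gross morphology.

1. Build fru^4-40 into the driver and effector stock. Third-chromosome insertions may need recombining with it, because fru lies there too.
2. Cross that stock to fru^M males and use fru^M/fru^4-40 daughters as the test animals. Keep any fru^M/+ females as their own group. Each has one FruM-producing copy, but the second allele changes the outcome for reasons still unknown.
3. Raise +/+, +/fru^4-40 and fru^M/fru^4-40 males alongside them to expose effects of the alleles themselves. Add females without fru^M for a baseline and fru^F/fru^4-40 males to test necessity.
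4. If activation must be confined to the brain, use Otd-nls:FLPo with a FLP-dependent effector. The fru^FLP knock-in is hypomorphic and cannot stand in for either a wild-type allele or the deficiency.
5. Run an anatomical pilot before filming. Identify cells by their projections and FruM staining, and expect about five or six per hemibrain in control males. Record faint cells, because weak labeling can resemble cell loss.
6. Compare counts across full genotypes by ANOVA with Tukey's test. Then trace the neurons, register them to a standard brain and compare main projection volumes, since equal numbers could conceal different arbors.
7. Interpret any deficit before proceeding. One that disappears over the deficiency points to the allele combination, while one that remains makes doublesex more plausible.
8. Activate the neurons and score lunges by genotype. Expect even females with the full set to lunge far less than males.

Base the screening decision on the behavioral gap in anatomically verified fru^M/fru^4-40 females. Remember that they still lack doublesex-dependent male populations such as P1.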